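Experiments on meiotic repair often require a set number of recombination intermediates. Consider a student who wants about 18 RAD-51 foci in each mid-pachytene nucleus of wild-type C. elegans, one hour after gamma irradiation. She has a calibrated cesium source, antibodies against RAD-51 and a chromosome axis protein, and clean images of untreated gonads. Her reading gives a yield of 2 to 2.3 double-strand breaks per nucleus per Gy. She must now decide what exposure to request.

Focus counts arise when RAD-51 assembles on processed DNA ends in amounts large enough to see at the moment of fixation. Standard break yields have a different origin, being inferred from crossover markers at low doses and from mammalian cells. Equating the two overpredicts induced foci about threefold, because mid-pachytene nuclei gain only about 0.7 foci per Gy. Fewer breaks may form than assumed, or some may be repaired quickly or without RAD-51. Since the cause is unresolved, foci should never be reported as breaks.

The student should therefore begin with a relation based on the foci themselves:

Dose in Gy ≈ (target foci − 5) / 0.7

Her target calls for about 19 Gy. Dividing 18 by two breaks per Gy would suggest 9 Gy and leave her with roughly 11 foci, endogenous ones included. The relation covers about 10 to 30 Gy and comes from one laboratory. Experience elsewhere is mixed, so she must test it.

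1. Irradiate adults 22 to 24 hours after L4 with 0, 10, 20, 30 and 45 Gy, and fix them one hour later.
2. Image at least six gonads per dose across two biological replicates, collecting stacks at 0.2 micrometer steps for deconvolution.
3. Score mid-pachytene only, since premeiotic and late pachytene nuclei show fewer foci. Omit intensely stained apoptotic nuclei.
4. Count in three dimensions, dividing the length of any merged track by the mean diameter of one focus.
5. Interpolate the dose for 18 foci and verify it in an independent batch.
6. If position matters, divide traced axes into thirds. Normally the outer two hold about 80% of foci. This preference persists to 30 Gy but is essentially lost at 60 Gy.

A different recovery time, imaging method, tagged strain, or repair or chromatin mutant requires a new calibration.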